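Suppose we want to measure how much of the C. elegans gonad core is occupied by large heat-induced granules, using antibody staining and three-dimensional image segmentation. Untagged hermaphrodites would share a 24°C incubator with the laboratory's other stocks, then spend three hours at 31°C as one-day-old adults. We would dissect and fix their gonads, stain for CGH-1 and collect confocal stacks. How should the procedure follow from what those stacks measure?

The 24°C incubator largely settles the answer before any antibody is added. Let p be the fraction of animals forming large core granules, and v the average share of core volume those granules occupy in such animals. The mean share across all animals is then p × v.

With this shock, p is about 0.9 after rearing at 20°C and below 0.1 after rearing at 24°C. That holds for CGH-1 staining in untagged worms just as it does for tagged TIAR-1. My bet is on a change in the core itself, given that somatic heat-shock reporter induction stays normal. Lowering the segmentation threshold would merely admit small puncta and noise.

Delay also shrinks the signal, because granules return to baseline within about four hours at 20°C.

The procedure must therefore keep p high and capture it promptly. Rear at 20°C from hatching, heat the adults, and dissect and fix at once, alongside unheated siblings. Mask out oocytes, segment every core with the same settings, and report both p and v. Start these cultures in a 20°C incubator.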